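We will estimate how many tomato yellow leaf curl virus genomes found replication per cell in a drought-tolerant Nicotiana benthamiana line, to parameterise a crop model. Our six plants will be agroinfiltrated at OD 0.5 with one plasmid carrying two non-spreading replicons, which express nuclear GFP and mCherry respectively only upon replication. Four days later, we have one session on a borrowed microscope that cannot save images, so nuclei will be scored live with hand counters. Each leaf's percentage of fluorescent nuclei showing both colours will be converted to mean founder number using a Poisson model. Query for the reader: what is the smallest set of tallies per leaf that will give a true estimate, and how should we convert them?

Because you cannot revisit any images, whatever the counters merge is lost for good. Two tallies, double-coloured and total fluorescent, would suffice if green and red founders were equally likely, so that assumption deserves the closest look.

Your replicons share a plasmid, a bacterium and a host cell, which removes separate delivery as a source of imbalance. They still differ in reporter sequence and position on the T-DNA, and may be released or begin replicating at different rates. Suppose the true means are two green founders and one red. About 58% of fluorescent nuclei would show both colours, and the equal-rate formula would return 2.6 instead of 3. All six plants would share that bias, and the pooled percentage could not reveal it.

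Keeping the single colours apart solves this with one more counter. Under independent Poisson founding, the fraction of red-positive nuclei that are also green estimates the chance of having at least one green founder, and the reverse holds for red. Each colour then gets its own mean. You might consider counting dark nuclei too, but they are hard to see and mix cells that never received T-DNA with cells where replication never began. The conditional fractions do not need them.

Spread between cells is excluded by your construct, and replication-dependent expression prevents mere delivery from scoring. Uneven T-DNA dose could still strain the Poisson assumption, so the figure remains a model estimate for these inoculation conditions.

Keep three tallies per leaf: green only (G), red only (R) and both (B). Calculate λ = ln(1 + B/R) + ln(1 + B/G), then λ/(1 − exp(−λ)) for mean founders per infected cell, and average across plants. Keep counting until both single-colour tallies reach a few dozen, since small denominators destabilise the estimate. I am confident this handles unequal founding rates, though its accuracy still rests on the Poisson model.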